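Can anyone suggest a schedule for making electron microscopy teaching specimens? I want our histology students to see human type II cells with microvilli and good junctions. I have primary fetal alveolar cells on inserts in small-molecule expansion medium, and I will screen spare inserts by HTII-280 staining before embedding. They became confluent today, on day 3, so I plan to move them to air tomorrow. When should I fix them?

Type II cells in these cultures accumulate after confluence, and they accumulate better submerged, so lifting tomorrow would leave your students fewer to find. Keep both chambers filled until day 7–14, ideally 14. Then remove the top medium, continue the same medium underneath, and fix 7–14 days later, once air has matured the junctions and microvilli. The timing comes from a single laboratory, so stain submerged spares on days 3, 7, 14, and 21, and aim your lifts at the point where 100 × HTII-280+ cells / total nuclei stops climbing.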